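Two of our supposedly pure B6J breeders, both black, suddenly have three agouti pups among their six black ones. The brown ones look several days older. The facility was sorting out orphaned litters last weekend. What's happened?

Almost certainly, someone fostered three orphans into your cage last weekend. B6J mice are homozygous nonagouti (a/a), and agouti is dominant, so two black parents should not produce agouti pups, even if their background is impure. The age difference also points to a separate litter.

The distant second possibility is that the female mated with an agouti male, but that would not explain pups several days older than their littermates.

I would do the following:

1. Ask the weekend staff today, and check the cage card and fostering log. Find out the source cage, strain, birth date and number of pups moved.
2. Ask specifically whether any black pups came too, and compare your six with the count recorded at birth. The orphaned litter could have contained both colours, and a black fosterling could easily end up in your breeding stock.
3. Photograph and weigh all nine now, while the age gap is obvious. Compare fur growth and eye opening, which comes at around 12 to 14 days, and mark any black pup that looks advanced.
4. Leave them with the mother if all are feeding well. Check daily that the younger ones are gaining weight, since older pups can outcompete them, and wean each group by its own birth date.
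5. Tell the orphans' owner and have the records corrected. If they came from a room with a different health status, tell the vet too.

If the records confirm that only three agouti pups were added, your own six are fine to use and the parents can carry on breeding. If any black pup's origin remains uncertain, keep this litter out of your breeding stock and use the next one. Genotyping for the donor line's allele can identify a fosterling, but a negative result won't exclude a wild-type one.

I would only pay for a SNP background panel on the parents and pups if nobody can account for the transfer or agouti pups appear again.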